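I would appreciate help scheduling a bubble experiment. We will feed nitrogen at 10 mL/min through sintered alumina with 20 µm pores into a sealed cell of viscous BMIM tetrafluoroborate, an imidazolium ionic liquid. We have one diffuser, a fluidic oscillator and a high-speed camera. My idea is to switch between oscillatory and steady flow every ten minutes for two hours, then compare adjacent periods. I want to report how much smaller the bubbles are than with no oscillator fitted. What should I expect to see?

Expect that schedule to risk a large underestimate. In your system, steady bubbles can be about a third smaller in mean diameter after oscillation than before it. Comparing adjacent periods can therefore cut the measured difference by half or more. The most valuable change is to finish your steady baselines before any pulse reaches the cell.

1. Assemble the cell with the alumina clean and completely dry. Tune the oscillator on a separate line, and do not use it to condition the diffuser.
2. Feed steady nitrogen until successive recordings show no trend in diameter. Record all your baseline videos and note the outlet flow.
3. Turn on oscillation, bring the outlet flow to that same value, and record again. Subtract the oscillatory mean from the baseline mean, divide by the baseline mean, and multiply by 100. This is the percentage to report.
4. Resume steady flow at the same outlet rate. Present these videos as a third condition, each with its time since the switch.
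5. For each repeat, drain, clean and completely dry the system, and check that you recover the first baseline.

Simply lengthening the ten-minute periods is not dependable. The change may fade in around half an hour, or it may remain until you clean or dry the system. Its cause is also uncertain. Reverse pulses might wet and narrow the pores, but gradual wetting unrelated to pulsing and residual fine bubbles are possible too.

If alternating matters to you, or you need to exclude drift, do a preliminary run. Give a clean, dry diffuser the full two hours of steady flow, letting any drift level off. Oscillate, switch back, and measure bubbles just after detachment for an hour. If they match the baseline while the bulk population stays small, you only need to let the liquid clear. If size recovers after a delay, build that delay into every cycle. If it stays low, or you skip this check, use the five steps above.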